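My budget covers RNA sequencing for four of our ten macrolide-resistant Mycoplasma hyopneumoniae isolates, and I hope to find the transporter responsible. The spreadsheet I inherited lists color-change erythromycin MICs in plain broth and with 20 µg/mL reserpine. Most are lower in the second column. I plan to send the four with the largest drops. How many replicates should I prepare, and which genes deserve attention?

Rebuild the shortlist before paying for libraries. Although other mycoplasmas are tested at 20 µg/mL, that much reserpine hinders M. hyopneumoniae growth and delays acidification. Your ranking could partly reflect sensitivity to reserpine. The size of the error is unknown, so the spreadsheet cannot be corrected afterward.

Repeat the MIC pairs at 5 µg/mL, with inhibitor-only and solvent-only controls throughout. Drops of several hundredfold remain possible there without impaired growth. Since that guidance rests on a single lineage, simultaneously expose each isolate, at about 10⁶ CFU/mL, to 0, 5, 10 and 20 µg/mL in matched solvent. Reject doses that delay color change, going below 5 if needed. Confirm with colony counts every day for four days.

Prioritize isolates whose MIC reproducibly falls at least fourfold and whose 23S domain V lacks resistance mutations. Prepare at least three independent cultures apiece, and reserve one slot for a susceptible comparator. Examine ABC and MATE transporters, treating increased expression as correlation only. Reserpine affects several pump families and cannot single out a gene.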